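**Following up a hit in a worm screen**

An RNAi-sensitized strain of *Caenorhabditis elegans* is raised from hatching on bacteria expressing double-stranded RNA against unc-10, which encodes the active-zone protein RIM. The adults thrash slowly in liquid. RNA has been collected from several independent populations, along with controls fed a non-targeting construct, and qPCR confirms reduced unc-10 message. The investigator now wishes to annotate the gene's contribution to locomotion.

Routine validation confirms target loss and excludes predicted off-targets, but it leaves the target's functional partners unexamined. These can fall almost as far as they would under direct silencing. In fly motor neurons, sustained Rbp knockdown costs roughly half of the unc-13 transcript and also reduces cac and Rim. Evidence is limited to one neuron class, so whether worms behave similarly must be tested.

Make the primary readouts those partners whose loss could also slow movement: unc-13 first, followed by the channel gene unc-2 and the scaffold gene rimb-1. Use sorted neurons where practical, with enough biological replicates to resolve a 30–50% decrease. For each transcript, raise the per-cycle amplification factor to the power (control Ct − knockdown Ct), then divide by the geometric mean of the corresponding values for stable references.

Run unc-13 RNAi alongside as a benchmark, and verify declines by staining. A partner counts as intact only when its confidence interval excludes an important loss. If one declines, annotate the phenotype as a combined perturbation. A non-overlapping RNAi fragment helps distinguish biological coupling from unintended silencing.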